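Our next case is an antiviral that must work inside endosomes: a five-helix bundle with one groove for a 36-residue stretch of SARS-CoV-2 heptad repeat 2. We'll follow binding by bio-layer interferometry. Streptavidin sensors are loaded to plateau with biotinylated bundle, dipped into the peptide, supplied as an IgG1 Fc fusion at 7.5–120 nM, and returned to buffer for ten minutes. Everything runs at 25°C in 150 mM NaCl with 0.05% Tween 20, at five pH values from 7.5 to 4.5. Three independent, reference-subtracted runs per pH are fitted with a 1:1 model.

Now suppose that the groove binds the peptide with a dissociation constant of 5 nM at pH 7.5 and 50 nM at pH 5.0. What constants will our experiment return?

We will get apparent constants well below the true 5 and 50 nM, plausibly subnanomolar at both pH values, and the tenfold difference may be obscured. The reason is avidity. Fc dimerizes, so each analyte molecule carries two peptides, and our fully loaded sensors put neighbouring bundles within its reach. When one peptide releases, the other holds it nearby to rebind. Ten minutes of dissociation may then show too little decay to measure, and the 1:1 fit will report very tight binding in all three runs. To recover the real constants, we should use monomeric peptide, or immobilize the Fc fusion and titrate the single-groove bundle in solution.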